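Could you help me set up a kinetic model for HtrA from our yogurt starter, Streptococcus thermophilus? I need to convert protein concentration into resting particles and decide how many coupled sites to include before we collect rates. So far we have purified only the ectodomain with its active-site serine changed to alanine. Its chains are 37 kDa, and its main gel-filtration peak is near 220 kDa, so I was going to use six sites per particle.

A six-site model written today could undercount resting particles sixfold and mistake substrate-driven assembly for cooperativity within a permanent complex. Your rates will come from active enzyme, whereas your size comes from a variant whose substitution can itself favor hexamers. How often that happens is unknown, so I would proceed as follows.

1. Revert the alanine in your existing plasmid and purify natively. You need this protein for kinetics anyway. Refolding the variant would leave the mutation's influence untested.
2. Confirm intact chains by SDS-PAGE, then cleavage of β-casein at 37°C with both proteins at 10 µM.
3. Compare both versions by gel filtration in substrate-free assay buffer, loading 10, 50 and 200 µM and, if detectable, your assay concentration.
4. Calculate n as wild-type mass divided by 37 kDa, using light scattering if elution is ambiguous. Resting particle concentration is chain concentration divided by n.
5. Build the model from that n, without falling back on three. If n is one, start with monomers, express turnover per chain, and test separately for assembly with substrate.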